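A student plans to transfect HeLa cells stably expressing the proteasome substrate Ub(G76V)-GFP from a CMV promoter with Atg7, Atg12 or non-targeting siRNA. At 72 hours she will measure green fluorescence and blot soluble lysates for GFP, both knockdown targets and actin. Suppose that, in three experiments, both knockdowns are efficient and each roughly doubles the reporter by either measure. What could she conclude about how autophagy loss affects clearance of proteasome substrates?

Your reporter relies on a cell that recognises the uncleavable ubiquitin, extends a chain on it and degrades it quickly, keeping the resting level low. It was established in cultured human cells, including HeLa, so yours is a suitable system. The other requirement is that synthesis stays roughly constant, since abundance reflects both production and removal.

That makes it worth asking whether the siRNA treatment could raise expression from the CMV promoter, which does respond to some stresses. To explain your result, production would have to double. However, the non-targeting control shares the lipid and RNA exposure, and two unrelated sequences are unlikely to have the same off-target effect. A promoter response to autophagy loss itself remains possible, but nothing here points to one of that size, whereas a short-lived protein readily doubles when its removal slows. I would regard this as the less likely explanation.

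You might also wonder whether the reporter is simply an autophagy substrate. For that to explain a doubling, autophagy would have to account for about half its normal removal. Bulk autophagy turns over cytosol at roughly a percent or so per hour, far too slowly to compete with proteasomal destruction of this protein. Agreement between fluorescence and the soluble blot also argues against a mere change in brightness or solubility.

She could reasonably conclude that losing autophagy impairs clearance of this proteasome substrate, with the doubling corresponding to roughly half the degradation rate constant if synthesis is unchanged. Reporter mRNA and a short cycloheximide chase would confirm that figure. She should describe it as reduced flux through the ubiquitin-proteasome pathway, since the experiment does not distinguish slower ubiquitination or delivery from lower catalytic activity of the proteasome, and it need not apply equally to every substrate.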